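Soil respiration assays are meant to show how fast organic matter decomposes. After sugar is added, however, soil-derived carbon dioxide can fall while nitrogen release climbs, possibly because microbes change fuel while continuing to decompose. The gas may then understate the breakdown.

Nuclear protein measurements are meant to track import. But the inhibitor importazole can also lower production from a transfected plasmid, or so the fall in total protein suggests, making import look worse than it is. In each case, the treatment may shift the indicator separately from the process.

**Exercise**

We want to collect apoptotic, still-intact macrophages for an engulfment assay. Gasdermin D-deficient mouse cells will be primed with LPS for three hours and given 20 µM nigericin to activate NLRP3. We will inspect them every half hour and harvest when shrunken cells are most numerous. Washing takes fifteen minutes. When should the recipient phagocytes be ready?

**Solution**

The timetable hangs on a visible cue that the inducer may itself alter. Shrinkage serves as the carbon dioxide or nuclear signal did, with nigericin in place of sugar or inhibitor. Probably through osmotic effects, nigericin can swell these cells even while apoptotic caspases are active. Waiting for shrinkage could mean waiting until they have lysed. Other laboratories' results are mixed, so compare triggers before fixing a time.

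Base the schedule on a pilot with 5 mM ATP, including wild-type and NLRP3-inhibited controls. Preload a caspase-3/7 substrate and 0.1 µg/mL propidium iodide for two hours, then image every few minutes. Pyroptotic cells become substrate-positive too, so the useful window is the gap before propidium iodide enters. Expect about an hour with ATP, but little with nigericin. Have the phagocytes ready before stimulation, and harvest early enough to finish washing within your measured window.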